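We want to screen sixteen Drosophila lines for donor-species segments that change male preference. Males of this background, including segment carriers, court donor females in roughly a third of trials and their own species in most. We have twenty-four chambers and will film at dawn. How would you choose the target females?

With single segments set against a species preference, I check whether the response has room to change. An outcome that needs little activity conceals partial losses, much as yeast can keep growing despite a considerable fall in splicing of a required gene. When males reject donor females completely, a segment can ease their aversion without producing any courtship, and F1 females make a better target.

Your males already court donor females appreciably, so their rate is free to rise or fall. Use the two pure species. Assign half of each line to each, count males that court for at least three of thirty minutes, and compare the two fractions within every line.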